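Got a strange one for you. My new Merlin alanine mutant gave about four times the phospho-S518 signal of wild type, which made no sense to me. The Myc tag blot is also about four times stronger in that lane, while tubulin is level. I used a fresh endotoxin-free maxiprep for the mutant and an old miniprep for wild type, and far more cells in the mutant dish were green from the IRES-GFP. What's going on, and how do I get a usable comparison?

Your mutant almost certainly just transfected better. Four times the phospho signal divided by four times the Myc means about the same phosphorylation per molecule, and the extra green cells fit with cleaner DNA. Tubulin only shows that you loaded equal lysate.

For a usable comparison:

1. Prep both plasmids side by side with the same endotoxin-free kit. Measure them together and check on a gel that both are mostly supercoiled.

2. Transfect equal amounts into cells plated from one suspension, and check that the green fractions are similar before harvesting. Match confluence and serum, since both affect S518 phosphorylation.

3. If Myc still differs, try the mutant at full, half and quarter dose, topping up with empty vector.

4. Lyse with phosphatase inhibitors and quantify phospho-S518 over Myc across three independent transfections, ideally in two colours on one membrane. Include an empty-vector lane to reveal any endogenous Merlin signal.

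If matched preps give equal GFP but still more mutant protein, a cycloheximide chase will test whether it is more stable.

Meanwhile, run your existing mutant lysate neat, at 1:2 and at 1:4 beside wild type. If the 1:4 lane matches for both Myc and phospho-S518, you have a provisional answer that the mutation makes little difference at that site.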